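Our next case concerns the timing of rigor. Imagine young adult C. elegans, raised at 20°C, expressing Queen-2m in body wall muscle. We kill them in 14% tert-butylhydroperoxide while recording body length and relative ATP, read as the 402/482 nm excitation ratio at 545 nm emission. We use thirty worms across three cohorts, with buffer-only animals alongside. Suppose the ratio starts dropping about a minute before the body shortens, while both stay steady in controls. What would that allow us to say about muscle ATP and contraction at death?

Let's imagine we got the order wrong despite steady controls. Buffer-only worms cover bleaching and drift, but they never meet peroxide or die, so we need something in dying muscle that lowers the ratio while ATP holds steady.

Could the sensor itself misreport? Queen binds ATP directly and needs no worm-specific partner, and the ratio largely cancels expression level and tissue thickness. Our peroxide is harsh, at roughly 1.5 molar outside the animal, so sensor damage is possible. However, simple loss of fluorescent protein dims both channels. We would need a selective spectral change before oxidation disabled the highly vulnerable enzymes of glycolysis and respiration. Real ATP loss is likelier, and the separate channel traces offer a check. Sensor saturation or slow response would delay the reported drop, shortening the apparent lead.

What about other changes at death? Cells acidify, and the intestine releases blue fluorescence. But protonating a GFP-type chromophore generally favours violet over blue excitation, and any intestinal spillover should mainly feed the 402 nm channel. Both would tend to raise our ratio, hiding a fall. Movement could also disturb sequential images, but our drop begins before the shortening.

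So we can reasonably say that muscle ATP starts falling about a minute before contraction in peroxide-killed worms, as expected for a rigor-like process. We haven't shown that ATP is exhausted by then, or that its loss causes the shortening, since calcium release could contribute. Extending that timing to death from old age would need its own experiment.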